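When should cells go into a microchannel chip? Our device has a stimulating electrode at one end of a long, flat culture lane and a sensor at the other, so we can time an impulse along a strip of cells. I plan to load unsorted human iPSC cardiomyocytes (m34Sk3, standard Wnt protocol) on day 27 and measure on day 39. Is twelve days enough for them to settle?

Twelve days would be enough for younger cells, but day 27 is too late to load them. Unsorted cultures of this line, replated on or after day 21, end up mainly as separate islands and conduct slowly and erratically even after that much rest. This might reflect a loss of the cells' capacity to assemble connected routes. Your far sensor would report late or missing impulses, which you could wrongly put down to the lane or the electrodes.

Cells replated no later than day 18 conduct uniformly. Wait for coordinated beating, pick a day from 12 to 18, and use it for every chip. Release the cells with TrypLE (5 minutes, 37°C) and load them into Matrigel-coated lanes in RPMI/B27 plus 10 µM Y-27632. Allow at least ten days before measuring. Keep a few original wells too, since they continue to conduct evenly with age and can be mapped as a check on the batch.

For your day 39 measurement, load on day 17 and feed the cells in the chip for 22 days.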